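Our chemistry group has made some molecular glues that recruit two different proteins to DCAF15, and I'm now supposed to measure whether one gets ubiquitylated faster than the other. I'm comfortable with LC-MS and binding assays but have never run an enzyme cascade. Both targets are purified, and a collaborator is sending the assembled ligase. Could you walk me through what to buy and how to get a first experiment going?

I'd run gel time courses and compare how quickly each unmodified target disappears.

Buy human E1 (UBA1), the E2s UBE2D3 and UBE2G1 (to start and extend chains), ATP and untagged ubiquitin, since tags can skew comparisons. Ask whether the ligase includes CUL4 and RBX1 and is neddylated, which greatly increases activity. If it isn't, request that form or buy a neddylation kit.

- Mix 100 nM ligase, 0.5 µM target and 10 µM glue in 50 mM HEPES pH 7.5, 100 mM NaCl, 5 mM MgCl2 and 0.5 mM DTT, with 1% DMSO. All concentrations are final.
- Separately, incubate 100 nM E1, 0.5 µM of each E2, 60 µM ubiquitin and 2 mM ATP in that buffer for five minutes.
- Combine at 30 °C and quench samples in reducing SDS buffer at 0, 2, 5, 15 and 45 minutes.
- Include controls without glue, ligase or ATP, and ideally RBM39 with indisulam as a positive control.

Quantify by fluorescent western blot within its linear range, or label the targets on cysteine for easier in-gel measurement. Adjust the ligase until you can resolve initial rates, then compare under identical conditions in triplicate. Finally, titrate each glue alongside your binding assay to distinguish weaker recruitment from slower ubiquitin transfer.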